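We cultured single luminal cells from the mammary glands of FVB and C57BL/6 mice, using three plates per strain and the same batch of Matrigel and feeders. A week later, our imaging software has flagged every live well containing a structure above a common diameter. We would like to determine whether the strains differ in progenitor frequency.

Flagged wells roughly equal progenitors multiplied by their chance of reaching that diameter. This chance falls with clone size, so a slower-growing strain appears to have fewer progenitors despite the shared cutoff. Visual scoring can lose about half of luminal progenitors.

To remove the size term, test what each well contains. Dissociate and replate all wells separately, flagged or not, into secondary colony assays. Frequency is then the share of wells producing epithelial colonies. Growth becomes a separate result, output per clone, equal to colonies divided by the fraction replated.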